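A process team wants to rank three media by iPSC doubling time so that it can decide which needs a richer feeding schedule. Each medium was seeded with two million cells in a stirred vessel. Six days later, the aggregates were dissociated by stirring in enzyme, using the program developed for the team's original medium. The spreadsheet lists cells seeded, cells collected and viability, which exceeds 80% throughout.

Doubling time depends on N, the number of cells grown. The spreadsheet holds H = rN, where r is the fraction recovered. Apparent doublings therefore equal true doublings plus log₂(r), and losing half at harvest erases one doubling. Losses that large are possible after a medium change, so r need not cancel between media.

Viability is live cells divided by counted cells. Lysed cells leave both terms, so viability cannot supply r.

We therefore need N independently. Before harvesting, take 3 mL of evenly suspended culture, leaving volume V. Digest its pellet in 1 mL Accutase at 37°C for 20 minutes, matching the vessel's enzyme time. Flick at five-minute intervals and triturate last. With C as the mean of triplicate counts per mL:

N = CV/3, r = H/N, and doubling time = 6 days / log₂[(C/3) / seeding density].

Rerun the cultures and rank on that basis. Where r falls below the original medium's replicate range, investigate the harvest before concluding that growth is slow. With enzyme exposure matched, shear is the leading, though unconfirmed, explanation.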